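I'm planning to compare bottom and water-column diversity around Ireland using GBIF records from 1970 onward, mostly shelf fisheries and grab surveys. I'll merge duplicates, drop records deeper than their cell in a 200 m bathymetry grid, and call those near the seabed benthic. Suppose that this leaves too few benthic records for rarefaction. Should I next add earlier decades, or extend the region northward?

Before doing either, look at where your cutoff falls, because it coincides with the true value for the very things you want. When measurements belong on a boundary, slight errors carry them across, and a rule that discards one side takes good data with the bad.

Here the boundary is the seabed, where grabs and bottom trawls work. A small error in position, depth or grid probably suffices to reject a station with all its species. More decades or more sea would face the same rule, and you might blame poor sampling for a shortage created in cleaning.

In shelf-dominated data, this filter can remove about half of the records with depths, leaving survivors that are only about 5% benthic. Other groups' experience varies, so count the loss in a random sample of yours.

Then return to the unfiltered data and run two checks, with separate totals. First exclude records listed deeper than 500 m but positioned on the shallow side of that contour, which should cost well under 1%. Next subtract seafloor depth from sampling depth, and choose a tolerance from the reported depth accuracy. Call records within it benthic and those above it planktonic. Flag those below it and withhold them from the comparison without deleting them. Try several tolerances, though recovery isn't assured, and see where known bottom dwellers land before seeking more data.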